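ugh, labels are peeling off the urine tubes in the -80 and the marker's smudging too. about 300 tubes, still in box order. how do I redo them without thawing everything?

You can do it all on dry ice, one box at a time. First photograph every box and record each position in a spreadsheet, because box order is your best record of identity.

- Get labels made specifically for applying to already frozen tubes. Ordinary cryo labels usually need to go on at room temperature. Print them in advance, ideally by thermal transfer with a resin ribbon, including ID, box and position.
- Test a few overnight on frozen tubes of water before committing.
- Bed the box in dry ice in an open foam cooler, somewhere ventilated. Wear thin thermal liners under your nitriles.
- Take out one tube at a time, holding it near the cap, and check it against the map. Wipe off the frost with a dry tissue, immediately wrap the label so it overlaps itself, and return it to its slot. Aim for under 30 seconds, and skip alcohol, which will take off the remaining marker.

If nothing sticks, drop each tube into a prechilled, labeled larger tube or small zip bag, though that takes more freezer space.

Allow two to three hours, ideally with a second person reading out IDs. Flag any tube you could identify only by position, in case its result looks odd later.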